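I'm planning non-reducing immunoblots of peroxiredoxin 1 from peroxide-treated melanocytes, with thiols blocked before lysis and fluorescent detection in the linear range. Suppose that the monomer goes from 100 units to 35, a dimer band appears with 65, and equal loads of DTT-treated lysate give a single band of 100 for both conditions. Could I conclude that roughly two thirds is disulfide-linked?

You would be reading amounts from antibody binding to an oxidised protein, so it's fair to ask whether some has become unrecognisable. That can happen with MITF, where most of the protein stays at monomer size, probably with its epitope hidden, and only reduction after separation reveals the true distribution. But concealment leaves a shortfall: the upper bands gain less than the monomer loses, and reduction raises the lane's total.

Your supposed numbers have no shortfall. The dimer gains all 65 units that the monomer loses, and their sum equals the reduced sample. Ordinary densitometry is appropriate, with no need for a diagonal gel. Divide the dimer signal by the lane total, and report that about two thirds of the protein migrates as disulfide-linked dimer.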